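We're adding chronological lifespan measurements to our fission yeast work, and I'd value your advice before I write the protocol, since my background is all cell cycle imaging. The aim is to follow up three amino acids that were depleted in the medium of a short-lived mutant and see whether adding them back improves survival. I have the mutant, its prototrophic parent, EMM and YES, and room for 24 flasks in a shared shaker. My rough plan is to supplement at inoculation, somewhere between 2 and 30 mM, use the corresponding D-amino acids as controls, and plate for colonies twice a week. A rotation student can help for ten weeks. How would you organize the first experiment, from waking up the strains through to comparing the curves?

I'd start with an L-amino acid screen in EMM and save the D forms for later, since they can be toxic or metabolized and aren't dependable negative controls. Use both strains with four conditions, unsupplemented and each amino acid at 10 mM, in three independent cultures. That fills your 24 flasks. YES already contains amino acids, which muddies an add-back, but use it if that is where you found the phenotype and depletion. Check that the mutant is prototrophic too.

Streak from the freezer onto YES, allow three days at 30 °C, and start EMM precultures from three colonies per strain. Split each across the four conditions at OD600 0.1, using 20 mL in 100 mL flasks at about 200 rpm. Filter sterilize the supplements and match their pH to the medium. Tyrosine won't reach 10 mM, and cysteine is better started around 1 mM. Randomize shaker positions and weigh flasks to track evaporation.

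Follow growth and define day 0 as the point when density plateaus, usually after two or three days. Record final density and pH. Plate on days 0, 1, 2 and 3, then every two days, since twice weekly could miss a short-lived mutant's whole decline. Spread two or three dilutions on YES, aim for 50 to 200 colonies, and count after four days. Continue to below 1% survival. Your microscope will help here, because clumping distorts counts, and septating cells late on warn of regrowth.

Normalize each flask to its day 0 count, plot survival on a log scale, and calculate time to 10% survival. Compare those values with a model including strain, treatment and their interaction, blocking by preculture. The interaction helps distinguish rescue from a general benefit.

Give the student two weeks for an unsupplemented pilot, three for the screen, and the remainder to repeat the best hit at 2, 10 and 30 mM. Include nitrogen-matched ammonium chloride, and addition at day 0 to separate survival from growth effects. If you add the D form, compare it with both L and unsupplemented cultures at each dose, since D-serine can itself extend budding yeast survival at 10 to 30 mM, though that may not carry over to fission yeast or other amino acids. If nothing rescues alone, try all three together.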